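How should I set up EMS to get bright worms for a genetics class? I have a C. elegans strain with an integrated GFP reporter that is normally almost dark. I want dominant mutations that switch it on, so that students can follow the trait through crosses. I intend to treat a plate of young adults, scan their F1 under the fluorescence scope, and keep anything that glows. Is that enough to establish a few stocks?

**Best answer:** You are picking the immediate offspring of treated adults. EMS lesions become mutations after a variable number of divisions, so yours may become fixed inside the F1 embryo. A glowing worm could then lack the mutation in its germline and never found a stock.

Treat synchronized L2 larvae, about 16–24 hours after feeding arrested L1s at 20°C. Mutations can then become fixed in the parent's dividing germline, and clusters of identical siblings are usually small. The mosaic explanation is inferred from limited evidence, so confirm that each pick has glowing offspring.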